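When does a signal stop tracking its source? Ecologists gauge decomposition by the carbon dioxide released from soil organic matter. Adding sugar can reduce that release while nitrogen release rises, possibly because microbes burn the sugar but still dismantle organic matter for nitrogen.

Pharmacologists gauge an export pump by how little calcein dye gut organoids retain. Microbial colonization can brighten them, perhaps by boosting the enzymes that activate the dye. Each treatment seems to alter a step between process and measurement.

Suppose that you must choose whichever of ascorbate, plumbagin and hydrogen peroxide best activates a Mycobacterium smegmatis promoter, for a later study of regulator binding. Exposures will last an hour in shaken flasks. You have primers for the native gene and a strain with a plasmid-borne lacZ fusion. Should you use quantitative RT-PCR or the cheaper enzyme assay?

| Treatment | Process | Intervening step |
|---|---|---|
| Sugar | Decomposition | Respiration |
| Colonization | Export | Dye activation |
| Oxidant | Transcription | Making and maintaining active LacZ |

These agents can each depress β-galactosidase activity to a different degree, probably through damage to the enzyme or to translation. Induction would read low, and you might discard your best activator.

Choose RT-PCR, with three independent cultures, a steady reference RNA and controls lacking reverse transcriptase. Normal survival and clean solvent or promoterless controls cannot vouch for the enzyme assay. Adopt it only after showing that every agent, at its working dose, spares both existing LacZ in extract and the activity per transcript of a constitutive fusion.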